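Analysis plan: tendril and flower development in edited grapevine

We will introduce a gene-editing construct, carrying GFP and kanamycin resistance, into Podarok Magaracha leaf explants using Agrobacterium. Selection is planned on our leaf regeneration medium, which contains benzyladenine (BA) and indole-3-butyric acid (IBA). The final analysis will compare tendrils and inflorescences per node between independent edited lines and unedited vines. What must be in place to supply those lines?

The medium must change first. Although BA with IBA regenerates most untransformed explants of this cultivar, inoculated explants on kanamycin produce fluorescent callus and no transgenic plants, even with extra IBA. We would have no lines to compare.

Substituting indole-3-acetic acid (IAA) gives occasional transgenic shoots. At most a few percent of explants will produce one, and most of those shoots will not elongate, so replication will be counted in confirmed plants. We will inoculate hundreds of explants and select on modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA.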